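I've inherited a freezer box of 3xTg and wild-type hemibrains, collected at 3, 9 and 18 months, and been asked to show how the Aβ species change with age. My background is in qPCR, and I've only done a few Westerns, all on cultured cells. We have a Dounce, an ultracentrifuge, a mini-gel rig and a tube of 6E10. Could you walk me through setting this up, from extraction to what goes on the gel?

I'd extract each hemibrain sequentially into soluble, membrane and insoluble fractions, then blot each by age. Practice on one 18-month 3xTg and one wild-type first, and check sexes, since females usually have more pathology.

1. Weigh the frozen tissue and Dounce in five volumes of cold TBS with protease inhibitors and EDTA. Spin at 100,000 g for an hour at 4 °C and save the soluble supernatant.
2. Rehomogenize the pellet in the same volume of TBS with 1% Triton X-100 and spin again for the membrane fraction.
3. Disperse that pellet in 70% formic acid in a hood, and spin in compatible tubes. Collect beneath the lipid, dry aliquots and redissolve in sample buffer, adding Tris base if it turns yellow. Store fractions at −80 °C in low-binding tubes.
4. Run 30 to 50 µg of the first two fractions, measured by BCA, and equal tissue equivalents of the third on 10 to 20% Tris-tricine gels. Include every age, wild-types and 1 to 10 ng of synthetic Aβ on each, aiming for four to six mice per group overall.
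5. Transfer to 0.2 µm nitrocellulose, record a total protein stain, then boil the membrane in PBS for five minutes, which greatly improves Aβ detection.
6. Block, incubate overnight with 6E10 at 1:1,000, and develop with anti-mouse HRP and sensitive ECL.

Expect monomer near 4 kDa, mostly in the insoluble fraction at 18 months, and little or nothing at 3 months. If soluble Aβ is undetectable, immunoprecipitate it first.

Be careful about calling higher bands oligomers. 6E10 also detects APP and sAPPα near 100 kDa and C99 near 12 kDa, while the secondary sees mouse IgG at 50 and 25 kDa, so include a secondary-only strip. SDS can create small oligomers, and formic acid dismantles assemblies.

3xTg mice also carry human tau, a possible but unconfirmed source of a 6E10 band near 55 kDa that would be absent from wild-types and could rise with age. Before calling that a 56 kDa oligomer, run matched extract from a tau-only transgenic with at least as much tau, such as rTg4510. If it has the band too, leave yours out of the Aβ totals until it's identified.

This gel won't separate Aβ40 from Aβ42. Reserve aliquots for specific ELISAs, which are also your best fallback for the younger ages.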